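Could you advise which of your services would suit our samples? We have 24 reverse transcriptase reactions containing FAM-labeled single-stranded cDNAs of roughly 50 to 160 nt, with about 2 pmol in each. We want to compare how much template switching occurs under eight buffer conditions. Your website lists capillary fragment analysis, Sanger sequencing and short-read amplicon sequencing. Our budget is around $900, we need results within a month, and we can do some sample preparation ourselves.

Capillary fragment analysis is the best fit. It reads your FAM label directly and resolves 50 to 160 nt well, giving separate peaks for unswitched and switched cDNA. Sanger sequencing can't quantify this mixture, and amplicon sequencing adds cost and bias, so it is only worthwhile if you need junction sequences or to confirm what a peak contains. Twenty-four samples should normally fit comfortably within $900 and a month, but please confirm price and turnaround when booking.

To prepare them, remove the RNA with 0.1 to 0.2 M NaOH at 95°C for three minutes, then neutralize. Desalt every sample identically by ethanol precipitation with glycogen or an oligo cleanup column, because differences in salt affect injection. Avoid standard PCR cleanups, which lose short cDNAs. Resuspend in 20 µL of water and protect from light.

That gives roughly 100 fmol/µL, far more than needed. Submit two samples first at 1:10, 1:50 and 1:250 to find a dilution with no saturated peaks. Request a denaturing run with a FAM-compatible size standard such as LIZ 500, and include primer-only and no-acceptor controls, since apparent sizes can be off by a few nucleotides.

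For each sample, divide the switched peak area by the combined switched and full-length unswitched areas. Include the small neighboring peaks from nontemplated addition, and compare these fractions across buffers, as raw signal varies between injections.

If you use a group II intron RT, run a no-acceptor control in each buffer, because jumps onto another starting template, even a 3′-blocked one, can give products of the expected size. If these appear, report your fractions as upper bounds on switching to the acceptor, or sequence representative reactions and count only the acceptor-containing share.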